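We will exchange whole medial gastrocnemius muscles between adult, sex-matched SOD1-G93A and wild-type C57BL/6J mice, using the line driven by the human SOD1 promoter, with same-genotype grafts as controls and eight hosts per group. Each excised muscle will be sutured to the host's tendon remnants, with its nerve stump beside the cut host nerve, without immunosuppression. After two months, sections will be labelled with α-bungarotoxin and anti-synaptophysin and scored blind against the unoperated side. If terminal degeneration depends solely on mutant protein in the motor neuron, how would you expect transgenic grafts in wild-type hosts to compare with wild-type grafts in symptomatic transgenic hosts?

I first need to know whether the grafts will still differ in the way intended. A free muscle graft loses its blood supply, and most fibres die and regenerate. If host cells rebuilt it, wild-type nerves might never meet mutant muscle. But regeneration comes mainly from the graft's own satellite cells within the surviving basal lamina, and the human SOD1 promoter is broadly active, so new fibres should express the transgene. Replacement or silencing would need to be extensive to empty the comparison of meaning, and I think that unlikely. Staining for human SOD1 would confirm it.

That protein is also foreign to wild-type hosts, an asymmetry that same-genotype grafts cannot cancel. Still, the background and sex are matched, and a single intracellular antigen is a much weaker stimulus than an MHC mismatch. Rejection severe enough to reverse the result seems unlikely, and would show as infiltration and fibre loss.

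Then I ask whether the unoperated side is an equivalent baseline. It has escaped ischaemia, axotomy and regeneration, and in transgenic hosts it is itself losing terminals. Dividing by it could therefore hide the disease effect. Mutant axons may also regenerate less well, so empty endplates could reflect failed reinnervation as well as withdrawal. I would report absolute occupancy and compare grafts within each host genotype, where the surgery and neuronal effects are shared.

If degeneration depends solely on the motor neuron, I expect innervation to follow the host. Transgenic grafts in wild-type hosts should be well reinnervated, with most endplates covered by synaptophysin, matching wild-type control grafts though perhaps falling short of unoperated muscle. Wild-type grafts in symptomatic transgenic hosts should have substantially more vacant and partly occupied endplates, resembling transgenic grafts in those hosts. Healthy muscle will not rescue mutant terminals, and mutant muscle will not destabilise healthy ones.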